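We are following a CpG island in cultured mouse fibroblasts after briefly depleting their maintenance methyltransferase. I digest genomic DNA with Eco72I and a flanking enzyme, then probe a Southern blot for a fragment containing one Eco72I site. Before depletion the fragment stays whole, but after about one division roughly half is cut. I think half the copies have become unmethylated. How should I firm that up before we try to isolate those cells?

First test whether you have any unmethylated copies at all. One round of replication without maintenance leaves each old methylated strand paired with a new unmethylated one. Eco72I partly cuts such hemimethylated sites in either orientation, so a uniform population could produce your blot.

Expect very roughly half to be cut at 1.8 units per pmol of short duplex over 16 hours at 37 °C. That figure is not established for genomic DNA, so calibrate as follows.

1. Build duplexes with your locus's flanks in all four states: unmethylated, top-methylated, bottom-methylated and fully methylated.
2. Label them and add traces to separate genomic digests, so that they experience the same units per site.
3. Require complete cutting of the unmethylated duplex and almost none of the fully methylated one. Measure h, the hemimethylated fraction cut, on a native gel.
4. Interpret your cut fraction as C = N + hH, where N is unmethylated and H is hemimethylated.

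If C is close to h, N could be zero. Use hairpin bisulfite sequencing, which reads paired strands, before isolating cells.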